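LysoTracker Deep Red is used to report how tumour spheroids respond to drugs. You might think that the brightest spheroid is the most stressed, but the dye collects in living outer tissue, so the total mostly tells you how much of that tissue there is. A summed signal can be large simply because more material contributed.

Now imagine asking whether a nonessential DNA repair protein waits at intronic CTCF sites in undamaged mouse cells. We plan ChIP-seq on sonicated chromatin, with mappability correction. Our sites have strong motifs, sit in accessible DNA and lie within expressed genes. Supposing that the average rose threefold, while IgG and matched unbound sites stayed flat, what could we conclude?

Our pile of reads is also a total, with recovered DNA in place of living tissue. These sites can give a two- to threefold bump in input alone, probably owing to their accessibility. Unbound sites needn't share it, and sparse IgG can miss it, so we might announce a protein that isn't there.

We could report only read accumulation of undetermined origin. To say more, profile matched input at both sets of sites and test whether ChIP per input differs. If an excess survives, make sure it isn't an input dip. Then, since active genes can produce enrichment without any target, repeat with the same antibody in knockout cells, and claim occupancy only if the enrichment goes away.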